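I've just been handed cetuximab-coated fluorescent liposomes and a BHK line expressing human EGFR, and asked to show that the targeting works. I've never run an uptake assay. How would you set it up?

I'd compare uptake in BHK-EGFR and parental BHK by flow cytometry, then show that free cetuximab blocks it. Ask for matched liposomes carrying irrelevant human IgG1, or at least uncoated ones, because liposomes enter cells to some extent without targeting.

- Confirm EGFR expression by staining both lines, ideally with cetuximab, and check that your liposome preparations have similar fluorescence per amount of lipid.
- Seed about 50,000 cells per well in 24-well plates the day before. Plan triplicates of each line with each liposome, plus untreated cells for autofluorescence.
- Preincubate competition wells of both lines with 100 µg/mL cetuximab for 30 to 60 minutes, and leave it in throughout.
- Add liposomes in complete medium at 10, 30 and 100 µM total lipid for two hours at 37°C. Lower doses often give the cleanest selectivity.
- Wash three times with cold PBS, trypsinize, and resuspend in cold buffer with a viability dye. Record median fluorescence for 10,000 live single cells.

Targeting works if the cetuximab liposomes give several times more signal on EGFR cells than either control, and competition brings that close to the control liposomes. Calculate EGFR-dependent uptake as unblocked minus blocked signal within each line. Do this before calling the parental signal nonspecific, since cetuximab may recognize BHK's own hamster EGFR even though it misses mouse EGFR. Any contribution is probably small, but it matters when reporting selectivity. A reproducible drop with free cetuximab, but not irrelevant IgG1, would suggest it, though confirmation takes a knockdown. Pick the best dose and repeat on three separate days.

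Flow counts surface-bound as well as internalized liposomes. To show entry, include a plate kept on ice, where endocytosis stops, and compare both temperatures by confocal microscopy. You should see a surface rim in the cold and intracellular puncta at 37°C. For a number, strip surface material with two brief washes in cold glycine saline at pH 2.5 to 3, using the cold cells to check that stripping worked. A plate reader will do if you lack a cytometer, but it also counts liposomes stuck to plastic.

If everything lights up equally, lower the dose and remove free dye on a size exclusion column. If nothing does, check antibody coupling. Find out which dye you have before starting, since some leak or transfer into cell membranes and mimic uptake.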